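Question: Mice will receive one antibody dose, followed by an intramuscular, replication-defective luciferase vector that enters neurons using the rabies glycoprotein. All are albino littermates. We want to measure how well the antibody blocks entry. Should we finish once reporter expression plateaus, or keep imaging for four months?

Model answer: Dark fur could obscure the signal, but these mice are albino. More interesting is the early assessment of a waning inhibitor, which misleads whenever the target survives and resumes multiplying.

With live lyssavirus, even immunocompetent mice with clear scans can relapse two to three weeks after one dose, or die after two months. Results vary by lab, and earlier dosing is usually but perhaps not always better, so such work requires checking each dosing time over months.

Rebound, however, requires replication. This vector makes no progeny, so falling antibody cannot release a spreading infection. Finish at the plateau, and compare the signal with that of mice given control antibody.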